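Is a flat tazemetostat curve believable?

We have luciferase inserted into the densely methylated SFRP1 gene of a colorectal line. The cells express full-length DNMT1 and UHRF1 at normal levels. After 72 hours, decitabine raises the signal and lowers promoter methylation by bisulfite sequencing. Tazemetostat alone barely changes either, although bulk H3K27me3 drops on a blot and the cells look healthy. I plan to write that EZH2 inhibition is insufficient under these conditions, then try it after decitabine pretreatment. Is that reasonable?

Your cells have normal amounts of full-length DNMT1, and that makes a flat curve the expected result. In such cells, densely methylated genes barely respond to an EZH2 inhibitor alone, and demethylation generally has to come first.

The prediction would differ in a line engineered to make scarce, truncated DNMT1. There, a promoter can keep its methylation yet respond roughly tenfold or more to EZH2, EED or class I HDAC inhibitors, possibly because the damaged protein recruits histone-modifying repressors poorly. Your line has no such defect.

Your controls also cover the ordinary worries. The H3K27me3 blot shows that tazemetostat reached its target, and decitabine shows that the reporter can turn on.

Write the conclusion as you proposed, stating the locus, doses and exposure time. Then go ahead with the pretreatment experiment, using vehicle, each drug alone, and decitabine followed by tazemetostat on matched schedules. Divide each signal by the vehicle signal, and compare the sequential treatment with decitabine alone to see what EZH2 inhibition adds.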